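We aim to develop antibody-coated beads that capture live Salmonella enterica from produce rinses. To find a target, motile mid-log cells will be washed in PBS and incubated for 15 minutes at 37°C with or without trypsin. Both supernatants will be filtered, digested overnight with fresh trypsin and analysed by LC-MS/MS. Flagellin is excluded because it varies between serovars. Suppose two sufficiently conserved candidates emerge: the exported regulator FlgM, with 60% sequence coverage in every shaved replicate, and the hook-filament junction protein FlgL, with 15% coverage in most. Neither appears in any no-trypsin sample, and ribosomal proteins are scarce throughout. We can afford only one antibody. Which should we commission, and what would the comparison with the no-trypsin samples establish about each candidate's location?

A capture bead needs an epitope that is both exposed and firmly attached to a living cell. Shaving reports which peptides reach the filtered supernatant, so I need to consider how each candidate could get there.

Lysis is an unlikely general explanation, because ribosomal proteins are scarce. Failure to digest the control is not an explanation either, since both supernatants receive fresh trypsin overnight. The difference between 60% and 15% coverage says little about suitability, as a small, flexible protein can give excellent coverage, whereas a folded protein packed into an assembly may yield few peptides.

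Reading trypsin dependence as surface attachment works when the cells are passive during treatment and free proteins are recovered equally in both arms. These cells are motile, at 37°C, and have working flagellar export channels. FlgM is a cytoplasmic anti-sigma factor that leaves through those channels once the hook is complete, and it has no recognised anchor outside. Its absence from the controls argues against simple, equal secretion with equal recovery. However, trypsin could alter export by damaging flagellar structures, or it could convert secreted FlgM into peptides that pass through a filter which adsorbs the intact protein. These are only possibilities, but either would produce the observed pattern without any FlgM being attached.

FlgL has a structural reason to stay with the cell, because it joins the hook to the filament outside the outer membrane. There are only about a dozen copies per flagellum, which fits modest coverage and occasional missed detection. That scarcity could limit capture, and bacteria in produce rinses may carry fewer flagella, but neither drawback favours a protein that floats away.

I would commission the antibody against FlgL, and check capture of live cells in a representative rinse against a flgL deletion strain before scaling up. For both candidates, the comparison establishes only that recovery depended on trypsin being present during the cell incubation. It does not establish surface anchoring or antibody access for either. I am confident that FlgL is the better choice on structural grounds, but only moderately confident that it will support efficient capture.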